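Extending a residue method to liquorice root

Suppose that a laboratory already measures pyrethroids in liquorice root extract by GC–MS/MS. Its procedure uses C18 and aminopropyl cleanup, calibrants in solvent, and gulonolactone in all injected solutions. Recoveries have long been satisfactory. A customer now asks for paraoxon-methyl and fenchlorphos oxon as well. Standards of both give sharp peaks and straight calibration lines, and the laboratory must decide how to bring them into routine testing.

Test each new analyte in spiked extract both with and without gulonolactone. Although oxons are expected to read high, these two can read about half their true level against solvent standards, even with protectant in both solutions. The additive that helps some pyrethroids may combine with herbal matrix to suppress them.

Evidence across matrices is thin, so divide the background-corrected response of a post-cleanup spike by that of an equivalent solvent standard under each condition. If the ratio is low only with protectant, inject these oxons separately without it, and verify 70–120% recovery with pre-extraction spikes.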